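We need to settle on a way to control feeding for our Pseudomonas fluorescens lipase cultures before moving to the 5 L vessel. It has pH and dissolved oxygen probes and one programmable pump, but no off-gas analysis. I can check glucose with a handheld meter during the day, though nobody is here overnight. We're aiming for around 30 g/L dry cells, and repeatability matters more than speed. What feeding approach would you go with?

I'd use a preprogrammed, glucose-limited exponential feed, capped at a constant rate before oxygen becomes limiting. It is repeatable and needs no overnight readings.

- Start with 2.5 L of defined medium containing 15 g/L glucose at 28 to 30 °C. Hold pH 7 and 30% dissolved oxygen.
- Begin feeding at the sustained oxygen rise, timing inoculation so this happens in daytime. Zero glucose alone can mislead because Pseudomonas can accumulate gluconate and 2-ketogluconate, which your meter misses and the cells use later.
- Feed 500 g/L glucose for a growth rate of 0.1 per hour. Assuming a yield of 0.4 g/g, start at 7.5 mL/h, doubling every seven hours. Expect roughly 400 to 500 mL over about a day.
- Cap the first run near 25 mL/h, lowering that if oxygen cannot hold.
- Supply enough magnesium, trace elements and nitrogen. Ammonia is a convenient base if pH dosing is separate from your one pump. Otherwise, add a cheap pump for it.

Check your meter against standards in medium, and cut the feed if glucose accumulates. Unexpectedly high base demand can signal overfeeding even at zero glucose. Put the bottle on a balance to verify delivery, and use the first run to correct the yield. Assay both acids at feed start and a few times afterwards in that run, counting any you find as unused sugar.

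If your controller can trigger the pump, DO-stat pulses are a good alternative when oxygen transfer is uncertain, though probe drift and antifoam affect them. If the pump cannot ramp, steps every two hours work well.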